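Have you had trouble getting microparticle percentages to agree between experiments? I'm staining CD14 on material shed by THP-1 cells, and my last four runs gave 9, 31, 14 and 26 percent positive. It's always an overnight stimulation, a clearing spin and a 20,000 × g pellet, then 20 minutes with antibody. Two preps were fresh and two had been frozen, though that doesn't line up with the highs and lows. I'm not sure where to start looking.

That much scatter is common, and my first suspect is the measurement. Most microparticles sit near the detection limit and carry few CD14 molecules, so small changes in threshold, background or concentration move the percentage a lot. Start by overlaying the four runs and comparing event rates and CD14-positive events per ml. If positives are steady while totals swing, your denominator is the problem. If the high percentages came with high event rates, suspect swarming, where several particles are read as one.

Next time, fix the gains and threshold, check them with the same beads, and use the lowest flow rate and 0.1 µm filtered buffer. Run twofold dilutions of a stained sample, and work where counts fall proportionally while fluorescence stays constant.

Staining is the next candidate, particularly antibody aggregates. Spin the antibody at about 17,000 × g for 10 minutes, titrate it, and stain a consistent particle input for 30 to 60 minutes after Fc block. Include buffer alone, antibody alone and a stained sample treated with 0.1% Triton X-100, which should remove real vesicles. Antibody can also stick to vesicles lacking its target, which these controls and an isotype can miss, so check your gate against identically prepared and stained microparticles from CD14-negative cells.

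The cells could also differ, since THP-1 CD14 is low at baseline and shifts with density, passage and differentiation. Keep cultures below about a million per ml, seed identically, and record viability and cell CD14 at each harvest. Dying cells add debris, as does serum, so use one lot of vesicle-depleted serum and clear at 300 × g for 5 minutes, then twice at 2,000 × g for 15.

The quickest way to separate these is to stain one prep in triplicate, then run identically frozen aliquots on three days. Disagreement within a day points to staining or handling, and between days to the instrument or reagents. If both agree, look at the cultures and pelleting, and try staining cleared supernatant directly. Keep spare aliquots as a reference for every run, and report positive events per million cells alongside the percentage.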